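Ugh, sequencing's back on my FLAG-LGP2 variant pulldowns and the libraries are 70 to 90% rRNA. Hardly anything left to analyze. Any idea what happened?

Most likely rRNA came along as background, which easily reaches that level without depletion. LGP2 can also bind structured rRNA, especially when overexpressed, and your variants may differ in this. Blocking ATP hydrolysis traps its relative RIG-I on 28S rRNA, apparently crowding out real ligands. LGP2 may differ, but check any hydrolysis-deficient variants for a raised 28S:18S ratio, since depletion cannot restore targets that were never bound.

Compare with your untagged control and wild type. Similar rRNA amounts in the untagged sample implicate the beads, so preclear, try 300 mM salt washes and elute with FLAG peptide. Variant-specific peaks along the rRNA suggest real binding, worth examining before you discard those reads. If you depleted and the inputs are also full of rRNA, the depletion failed.

Next time, use probe-based RNase H depletion, or deplete at the cDNA stage for tiny inputs, keeping an undepleted aliquot for 18S and 28S qPCR. Meanwhile, if duplication among the remaining reads is low, deeper sequencing may rescue these libraries.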